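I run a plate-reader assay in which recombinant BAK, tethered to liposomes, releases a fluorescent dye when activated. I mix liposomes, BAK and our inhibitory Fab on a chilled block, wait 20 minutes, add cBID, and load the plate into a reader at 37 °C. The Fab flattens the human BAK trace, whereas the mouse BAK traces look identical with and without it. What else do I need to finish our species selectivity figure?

You need a plate in which the Fab meets BAK at 37 °C before cBID goes in. An ortholog that binds slowly can leave the chilled block largely unoccupied. Warming in the reader then starts a race with activation, which may destroy the epitope, and escaped dye never returns. A Fab that binds late therefore looks like one that cannot bind.

1. Prepare two plates, each containing both orthologs. Hold one cold and one at 37 °C with Fab, initially for 30 minutes.
2. Add cBID and read as usual.
3. Leave cBID out of some warmed wells, both with and without Fab. If they leak substantially, your preparation does not tolerate this pre-incubation.
4. Run aliquots taken before activation on a native gel. Better protection should come with more shifted BAK.
5. If protection is partial, lengthen the wait until binding levels off, and then add more Fab.

Label every trace with its pre-incubation conditions. Warming cannot supply a missing epitope, but you need this check before claiming selectivity.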